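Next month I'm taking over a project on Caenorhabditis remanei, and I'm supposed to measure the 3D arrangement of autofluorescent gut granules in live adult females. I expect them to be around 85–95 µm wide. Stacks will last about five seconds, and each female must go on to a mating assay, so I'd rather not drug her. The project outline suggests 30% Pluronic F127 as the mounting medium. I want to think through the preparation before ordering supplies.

I shouldn't assume that gel will hold these females just because it sets. Adult C. elegans go on crawling in 30% F127, with the mid-body moving some 100 µm in five seconds. Anything like that would make my granule coordinates meaningless. Light compression on 40 µm spacers still leaves about 25 µm. What works in that species is gel plus 30 µm spacers, which gets the mid-body and tail to 1–2 µm while the nose keeps swinging.

That recipe is for C. elegans adults 60–80 µm wide, flattened to half their diameter or slightly less. Mine are a different species and thicker, so the right gap isn't established. I can try the same proportion, which suggests about 40 µm for these females, alongside the standard 30 µm. I won't just squeeze harder and hope, given that 15 µm beads burst C. elegans adults.

For each bead size, I'll suspend polystyrene beads in 30% w/v F127 and keep the tube at 4°C. Spare females will go into 10 µL of buffer on a slide, with suspension around the drop and on the coverslip. Within two minutes I'll press evenly until the glass sits on a single layer of beads, then leave it to set at room temperature. After about ten minutes, which C. elegans tolerates well, I'll lift the coverslip, dissolve the gel in buffer and see how they recover.

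Labs don't all get the same results, even on whether gel alone is enough, so I'll include an uncompressed slide and take a short time-lapse of every mount. I need to track the granules themselves, since internal structures can shift inside a stationary body. The comparison that counts is their movement during one stack against the smallest spacing I want to resolve.

I'll order both bead sizes and use the mount that passes that comparison and gives me my females back intact.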